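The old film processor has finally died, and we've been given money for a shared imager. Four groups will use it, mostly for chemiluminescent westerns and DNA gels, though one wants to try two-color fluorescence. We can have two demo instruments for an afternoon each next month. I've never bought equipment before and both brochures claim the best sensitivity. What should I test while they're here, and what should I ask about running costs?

Run your own samples on both, and let ease of use and service decide if they perform similarly, as they may well do. Prepare duplicate blots with a twofold dilution series going below your detection limit, using the same substrate and timing on each afternoon.

- Compare the faintest band visible above background at 10 seconds, one minute and five minutes, with comparable binning. Check the range over which signal stays proportional to loading.
- Put a weak band beside a very strong one, and check saturation warnings and marker overlays.
- Image a DNA gel with your usual stain, and try cutting out a band.
- Have the fluorescence group bring a two-color blot on low-fluorescence PVDF, with single-color controls for bleed-through. Near-infrared channels usually give the lowest background.
- Let a novice from each group acquire an image unaided and export a raw 16-bit TIFF.

Ask for a written five-year cost covering warranty, service contract, call-outs, lamps or LEDs, trays, software licenses for everyone, and computer upgrades. Check that the quote includes everything demonstrated, what adding fluorescence later would cost, and how long parts will be available. Price any proprietary consumables too.

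Before signing, phone a nearby lab that owns one and ask how quickly repairs happen. Extra warranty years are often easier to negotiate than a discount.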